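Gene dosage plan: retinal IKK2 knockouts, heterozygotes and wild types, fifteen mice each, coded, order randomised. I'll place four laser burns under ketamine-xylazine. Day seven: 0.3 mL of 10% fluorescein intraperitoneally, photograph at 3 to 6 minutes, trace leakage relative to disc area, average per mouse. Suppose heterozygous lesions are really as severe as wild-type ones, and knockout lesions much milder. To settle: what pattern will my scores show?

Let's follow the fluorescein. We put 30 mg into the peritoneum, from which it enters the blood. Some binds albumin, some is glucuronidated and some leaves in urine, but this generous dose leaves plenty to reach the eye within minutes. A retinal genotype should not alter those steps. At each burn, dye escapes through leaky new vessels and pools in and beneath the retina.

That pool keeps brightening and spreading, so could we be measuring when we took the photograph? A lesion will probably look somewhat larger at six minutes than at three. To erase a large knockout effect or invent an intermediate heterozygote, though, timing would have to track genotype or produce scatter that swamps the difference. We have a short window and coded mice in random order, so we expect modest scatter in every group.

Next the emitted light reaches the camera. At this dose, bright centres could saturate and background could obscure faint edges. We are tracing area, however, so clipped centres matter little unless glare overwhelms the outlines, which a sensible fixed exposure prevents. Dividing by disc area largely removes magnification differences, and averaging the four burns gives us one score per mouse. None of these steps is likely to make a much milder lesion look severe.

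We should see wild types and heterozygotes with similar, overlapping leakage scores, and knockouts clearly lower. That pattern would fit one functional IKK2 copy being enough for the full response, although it would not exclude a small heterozygote effect.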